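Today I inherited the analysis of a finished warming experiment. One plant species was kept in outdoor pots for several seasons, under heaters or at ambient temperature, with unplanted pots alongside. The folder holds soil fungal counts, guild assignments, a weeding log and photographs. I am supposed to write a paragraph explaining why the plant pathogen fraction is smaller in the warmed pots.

I am tempted to write about stronger defences, but that assumes these fungi attack our plant. The database promises only that they attack something. What else was growing there? The log covers seedlings, so any moss probably stayed. If heating dried it out, a single moss parasite might have declined and pulled the total down. Finding that fungus only in planted pots would not reassure me, as moss might have thrived under the foliage.

So I need the fraction broken into variants. I will take warmed minus ambient mean relative abundance for each, and divide by warmed minus ambient for the guild. For the biggest ratios, I will check the identification and published hosts. Then I will fit the model three ways: with everything, without the leader, and without specialists on other plants. All three estimates go in the report.

Should the effect leave with one fungus, my paragraph will describe that fungus, and its host will determine whether our plant comes into it. Moss is only a guess so far. I can compare reads with cover in the photographs, though confirmation would take tissue samples.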